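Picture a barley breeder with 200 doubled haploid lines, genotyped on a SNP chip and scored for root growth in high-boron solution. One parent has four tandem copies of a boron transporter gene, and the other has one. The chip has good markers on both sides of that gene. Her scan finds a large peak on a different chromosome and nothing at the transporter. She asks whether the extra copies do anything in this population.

Her chip reports who supplied the segment. But repeats can be gained or lost while neighboring SNPs stay the same. If the marker classes end up differing by only half the parental copy difference, a linear effect is halved, and she needs roughly four times as many lines. We cannot say beforehand how stable this array is, so she has to look.

She should run quantitative PCR on every scored line, preferably on the plants assayed, against a single-copy reference, and plot the counts by haplotype. If they match the parents, her scan was a fair test of the average effect.

Otherwise, she should regress root growth on measured copies separately for each allele at the big peak, since only one background may respond, and report both slopes with confidence intervals. Repeating this among carriers of the four-copy parent's haplotype separates dosage from linked variants. Matched lines in the responsive background, including a single-copy line, provide confirmation. Until she has counts, she can say only that she detected no haplotype effect.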